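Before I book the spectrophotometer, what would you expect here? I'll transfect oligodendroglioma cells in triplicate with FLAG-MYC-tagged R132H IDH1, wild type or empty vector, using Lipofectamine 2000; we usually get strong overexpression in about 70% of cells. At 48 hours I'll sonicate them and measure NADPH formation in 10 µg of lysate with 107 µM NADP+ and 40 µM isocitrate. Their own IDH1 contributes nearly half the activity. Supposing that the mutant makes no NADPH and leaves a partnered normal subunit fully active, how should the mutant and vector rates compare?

If this misled you despite good expression and a strong wild-type signal, my first suspect would be the pairing of subunits, which neither control sees. Much of the cells' own IDH1 may remain in dimers made before transfection, and about 30% of cells receive little or no mutant. That could hide inhibition, but under your supposition it changes nothing, because a normal subunit is equally active whichever partner it has. Strong expression over 48 hours should also give some pairing with newly made enzyme.

The other unseen step is that R132H consumes NADPH while reducing α-ketoglutarate, and your absorbance reports only the net change. However, you add no α-ketoglutarate, and diluted lysate supplies very little. The reaction generates only a few micromolar early on, and 40 µM at most, against a mutant Km of roughly several hundred micromolar or more. The mutant reaction is also much slower than normal isocitrate oxidation, so even with overexpression it should barely affect your initial slope.

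I'd expect the mutant and vector rates to be about equal per 10 µg of lysate, with wild type clearly higher. You are adding inactive subunits without removing active ones, and IDH2 should supply most of the remaining activity unchanged. Use the early linear slope, since 40 µM isocitrate allows a total absorbance rise of only about 0.25 in a 1 cm path. For scale, complete inhibition of endogenous IDH1 in every transfected cell would lower the total by only roughly 30%, so equal rates would fit your model, though you would need evidence of pairing to exclude inhibition within heterodimers.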